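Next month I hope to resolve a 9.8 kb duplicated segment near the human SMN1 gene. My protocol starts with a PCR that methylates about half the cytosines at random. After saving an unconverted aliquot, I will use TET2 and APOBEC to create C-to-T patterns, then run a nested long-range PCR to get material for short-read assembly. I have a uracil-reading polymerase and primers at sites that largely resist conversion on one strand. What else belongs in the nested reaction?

Add 5-methyl-dCTP, the same nucleotide you use to methylate the first copies, and confirm that your polymerase accepts it. It may seem redundant once the patterns exist. Yet converted DNA near 10 kb gives weak or absent product with standard dNTPs and amplifies efficiently with this addition. Because it base-pairs as cytosine does, the patterns are retained.

Why it helps is unknown, and the support is a passing observation at a single region, so test your segment first:

1. Divide one converted preparation in two.
2. Amplify one portion with standard dNTPs.
3. In the other, replace part of the dCTP with 5-methyl-dCTP, leaving their total unchanged. Half is a reasonable first try, though no best ratio is established for this step.
4. Use the same magnesium and cycling, and compare the full-length bands side by side.

An empty standard lane alone is no reason to blame damaged DNA. If both lanes are empty, check template integrity, primers and polymerase. If the supplemented lane is stronger, use that mix for your assembly, allowing for its artificial methylation in any sensitive later step. If the standard lane is as good or better, use standard dNTPs.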